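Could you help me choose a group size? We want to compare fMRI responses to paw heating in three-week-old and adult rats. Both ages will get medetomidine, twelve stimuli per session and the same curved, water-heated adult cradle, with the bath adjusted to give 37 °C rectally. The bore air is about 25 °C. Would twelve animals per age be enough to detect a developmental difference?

Before counting animals, look at what it takes to make their core temperatures equal. A body that sheds heat all over and regains it through one patch needs that patch to be hotter than its interior. The greater the net loss per unit of contact, the greater the excess, so matching cores can leave surfaces badly mismatched.

Your youngsters have more surface for their mass and may fit the adult cradle poorly. I suspect that their bellies will run hotter, although only measurement can tell. Sustained noxious heat may suppress responses to stimuli elsewhere, so a warming difference could pass for development. That effect of cradles on fMRI is untested, but extra replicates would not remove such a bias.

In anesthetized mice, floor heating alone can produce 44–47 °C at the underside while the back sits near 35 °C. Those figures may not carry over to rats, so run a pilot at both ages. With fiber-optic probes calibrated in the magnet and rectal temperature steady, record the interface over the pipes, at mid-trunk and at the front, keeping the readings separate. If any exceeds about 39 °C, warm the enclosure toward core temperature and lower the floor. Calculate your group size from the response variability you get once belly, back and rectum agree at both ages.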